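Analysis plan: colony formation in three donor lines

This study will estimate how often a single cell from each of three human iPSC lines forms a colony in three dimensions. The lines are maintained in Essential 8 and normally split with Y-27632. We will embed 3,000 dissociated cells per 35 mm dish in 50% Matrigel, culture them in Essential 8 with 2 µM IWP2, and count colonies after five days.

The primary estimate will come from dishes seeded with both 1% (w/v) serum albumin and 10 µM Y-27632. Essential 8 supplies no albumin, and ROCK inhibition alone does not adequately protect scattered cells in gel. Our usual splitting medium could therefore make a capable line appear poorly clonogenic.

Both supplements will be present in the cell suspension and overlay. Albumin will be removed at 24 hours, while Y-27632 and IWP2 will continue.

Support for this recipe is limited, and laboratories disagree about its benefit. Each line will therefore also receive Y-27632 alone, albumin alone, or 10% CloneR, with IWP2 throughout and three dishes per condition. We expect the combination to perform about as well as CloneR, but will estimate the difference for each line.

The outcome is 100 × colonies / 3,000, reported as a mean and standard deviation. Donors will be compared only within the same seeding condition. Separate dishes of mixed fluorescent and unlabelled cells will be scored for mosaic colonies, which would indicate aggregation.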